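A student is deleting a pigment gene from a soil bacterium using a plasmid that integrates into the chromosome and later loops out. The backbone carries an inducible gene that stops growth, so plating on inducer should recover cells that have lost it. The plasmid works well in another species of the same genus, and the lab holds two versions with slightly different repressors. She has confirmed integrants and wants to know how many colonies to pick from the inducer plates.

Every colony on inducer descends either from a cell that lost the cassette or from one that kept it and grew anyway.

Let f be the fraction that lost it, and 1/R the surviving fraction of the rest. Survivors total f + (1 − f)/R, so for small f the cassette-free share is p ≈ f/(f + 1/R). All n picks miss with probability (1 − p)^n. Setting this to 0.05 gives n = ln(0.05)/ln(1 − p).

At f = 0.001, she needs five colonies if R is 1,000, but about 3,000 if R is one. Loop-outs can also restore the original gene, so she should allow extra and sequence the candidates.

R therefore decides feasibility, and it cannot be borrowed from the other species. One repressor residue can be harmless in one host and abolish selection in a relative. That is known from oral streptococci, so her organism needs its own measurement.

She should sequence both cassettes, integrate each at her locus, and plate several clones with and without inducer, maintaining antibiotic selection to exclude loop-outs. R is the uninduced count divided by the induced count. She should use a version reaching 1,000 with normal uninduced growth, and try another if both fail.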